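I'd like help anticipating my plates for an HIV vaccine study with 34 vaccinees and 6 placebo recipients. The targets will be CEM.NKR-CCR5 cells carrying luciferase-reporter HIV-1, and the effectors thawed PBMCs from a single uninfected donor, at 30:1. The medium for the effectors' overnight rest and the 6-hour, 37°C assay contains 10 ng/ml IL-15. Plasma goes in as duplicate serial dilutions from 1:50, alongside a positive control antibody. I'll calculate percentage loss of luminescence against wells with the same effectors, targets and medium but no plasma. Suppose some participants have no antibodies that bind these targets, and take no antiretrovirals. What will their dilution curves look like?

IL-15 will activate the donor's NK cells, and at 30:1 they may kill an appreciable share of targets without antibody. However, the no-plasma wells contain the same activated effectors, so this killing is already in the denominator. If it lowers luminescence from 100 to 70 units in both sets of wells, the calculated loss is zero. It would matter only if it left so little signal that the ratio became noisy. That is unlikely over six hours with these relatively NK-resistant targets, and the raw counts and positive control would reveal it.

Plasma itself is the one unmatched ingredient. At 1:50 it makes up only 2% of the well, which could slightly alter target viability or NK activity. Irrelevant IgG can occupy CD16, but it cannot bridge effectors to targets that it does not bind. Any such effect should be modest and fade with dilution.

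These participants' curves should therefore be essentially flat around 0% loss, with scatter of roughly ten percentage points either way and perhaps a small deviation, often negative, at 1:50. They should resemble the placebo curves, while the positive control shows clear, concentration-dependent killing.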